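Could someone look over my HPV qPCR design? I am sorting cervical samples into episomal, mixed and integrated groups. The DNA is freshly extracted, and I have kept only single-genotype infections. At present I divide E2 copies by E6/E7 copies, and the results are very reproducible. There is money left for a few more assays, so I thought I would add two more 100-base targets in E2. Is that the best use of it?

Best answer: Spend it on covering the rest of the virus. Your extra targets would watch another 200 bases while thousands remained unchecked. A break that misses your amplicons is invisible, however good your replicates are.

Tile E1, E2, E4/E5, L2 and L1 with five genotype-specific hydrolysis probe assays of 1–2 kb apiece, keeping gaps tiny. Redesign E6/E7 to a similar size. Give every assay its own reaction and standards, allow more extension time, and confirm efficiency.

Then use R = min(tile copies ÷ E6/E7 copies). Reasonable starting categories are presumed episomal over 0.9, integrated under 0.1 and mixed otherwise. Relax the 0.9 if intact controls, processed the same way, score lower.

You can expect to catch roughly nine in ten integrations instead of three in four, with little cost in false positives, although high viral loads reduce detection. It isn't established how much of the gain comes from length and how much from extra regions, so keep both. Sequencing a few junctions will show whether the breaks sit where your ratios suggest.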